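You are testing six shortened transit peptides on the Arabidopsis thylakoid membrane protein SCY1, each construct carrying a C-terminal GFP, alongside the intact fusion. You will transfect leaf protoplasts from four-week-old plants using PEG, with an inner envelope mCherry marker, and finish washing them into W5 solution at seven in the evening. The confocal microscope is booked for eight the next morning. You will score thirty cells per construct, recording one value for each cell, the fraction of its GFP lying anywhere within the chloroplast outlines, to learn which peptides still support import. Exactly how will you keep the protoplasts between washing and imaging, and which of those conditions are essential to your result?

Start by asking what, apart from a defective peptide, could leave a cell with little GFP in its chloroplasts. Too little time is one possibility, but thirteen hours is a normal interval for expression and import, and the intact fusion will show whether it was enough. Poor health is a stronger candidate. Protoplasts that are overheated, short of oxygen or osmotically damaged import badly, so they need a shallow layer of W5, a mild temperature and no shaking.

Darkness might seem another, since import uses ATP. However, chloroplasts can draw ATP from the cytosol, and import continues without photosynthesis. Light could affect how SCY1 proceeds to the thylakoids, which would matter if you were comparing thylakoid with stromal signal. Your score adds those locations together, so movement between them changes nothing. Any modest effect on import rate is shared with the intact fusion, and there is no reason to arrange special lighting.

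Now consider what could give a high score without import. A shortened peptide might dock at the chloroplast surface and go no further, leaving GFP on the outline. No overnight condition prevents this, but it would appear as a rim following the mCherry, with an empty interior, in the images you are already collecting. A rim alone could lie on either side of the envelope, so it would leave import unproven.

Keep the protoplasts in 1 mL of W5 per well of a covered, BSA-coated six-well plate, unshaken, in the dark at 22 °C, from seven until eight. Osmotic support, shallow liquid, mild temperature and equal treatment of constructs are essential. Darkness, the coating and the exact volume are conveniences. I am confident this routine suits your measurement. When scoring, do not treat a rim alone as proof of import.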